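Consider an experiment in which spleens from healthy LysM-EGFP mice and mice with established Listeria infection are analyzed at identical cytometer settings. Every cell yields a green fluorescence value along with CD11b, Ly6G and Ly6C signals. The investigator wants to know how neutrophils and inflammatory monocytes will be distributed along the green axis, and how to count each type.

A cell's fluorescence reflects EGFP made under the lysozyme promoter, whose activity can depend on activation and maturity as well as lineage. The resting gap therefore need not persist. In established splenic Listeria infection, expect nearly coincident histograms and a ratio of medians near one. The evidence is limited and qualitative, so the overlap must be measured.

Gating on EGFP would create separation by construction. Instead, divide CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Using identical bins, let n(i) and m(i) be the fractions of each population in brightness bin i.

If the populations are equally common, bin i holds n(i)/2 of all cells as neutrophils and m(i)/2 as monocytes. The best rule assigns the bin to the larger share and necessarily mislabels the smaller. Summing over bins gives:

Minimum error = O/2, where O = Σ min[n(i), m(i)].

As the peaks merge, O approaches one and even the best threshold approaches a coin toss. Calculate O for each mouse, confirming that healthy controls separate. Where it is substantial, count subsets by surface markers and call cells identified only by EGFP myelomonocytic.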